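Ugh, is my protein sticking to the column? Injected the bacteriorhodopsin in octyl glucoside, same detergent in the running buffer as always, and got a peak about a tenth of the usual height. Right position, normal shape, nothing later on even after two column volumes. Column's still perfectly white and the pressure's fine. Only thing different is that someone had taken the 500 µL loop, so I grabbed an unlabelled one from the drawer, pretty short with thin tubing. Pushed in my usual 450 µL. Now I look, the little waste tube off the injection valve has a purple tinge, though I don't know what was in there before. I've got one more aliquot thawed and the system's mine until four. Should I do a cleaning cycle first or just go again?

Skip the cleaning and go again, but change the loop first. A short, thin one may hold only 50 µL or so, in which case most of your 450 µL went straight to waste. That fits the tenfold smaller peak and the purple waste tube, and stuck bacteriorhodopsin would probably have tinted the column.

1. Get the 500 µL loop back, or better, find a labelled 1 mL one, since filling only half a loop avoids overflow losses. If you need to measure one, fill it with water, push the contents into a tared tube with air, and count 1 mg as 1 µL.
2. Fit it, flush it with several volumes of your octyl glucoside buffer, and check for leaks and bubbles.
3. Put the valve's waste line into a clean tube so that you can rescue any overflow.
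4. Load the sample, leave the syringe in place until it has injected, and set the method to empty the loop with at least twice its volume.

Keep the aliquot cold and dark meanwhile, and save the first run's peak fractions, which should be fine. If you can't find a bigger loop before four, a short length of wider tubing will do: 1.1 m of 0.75 mm bore holds about 500 µL.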